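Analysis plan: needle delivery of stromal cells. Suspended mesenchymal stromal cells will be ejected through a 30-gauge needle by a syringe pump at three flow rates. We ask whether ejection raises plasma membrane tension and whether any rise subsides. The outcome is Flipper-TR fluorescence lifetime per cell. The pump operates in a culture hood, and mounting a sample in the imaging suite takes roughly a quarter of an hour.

The interval from ejection to fixation will be our most tightly controlled variable. Membranes can relax within minutes, so imaging live cells after transfer could miss the response. Although the probe responds reversibly and paraformaldehyde leaves most lipids mobile, cells stained alive and fixed while perturbed can retain a longer lifetime.

1. Before loading the syringe, we will label cells with 1 µM probe for 40 minutes at 37 °C.
2. Labelled control cells will go into full-strength or half-strength PBS, about 274 and 137 mOsm. The latter will be fixed while swollen, with each buffer's strength maintained.
3. Each run will supply an unejected aliquot, one fixed immediately at the needle, and one fixed after ten minutes of rest. We will log actual delays and refine the rest period with a time course.
4. All samples will receive 4% paraformaldehyde for 15 minutes at room temperature and two rinses.
5. Cells will settle on poly-L-lysine-coated glass and be imaged at the equator, at a constant interval after fixation. We will avoid permeabilization and prolonged storage, which are unvalidated.
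6. Membrane decays will be fitted with I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2). Each cell's outcome will be the lifetime carrying most photons, usually the longer. Maps will be examined for patches that averaging conceals.
7. The primary contrast will be immediately fixed minus unejected cells within each run. Rested cells should approach baseline.

Support for this approach comes from one cell line, and the fraction of live signal retained is unknown. We will therefore interpret a null only if swollen controls read above isotonic controls. Otherwise we will fix sooner or arrange live imaging. Because lipid composition also affects lifetime, shifts will be described as consistent with altered tension, without conversion through live calibrations.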